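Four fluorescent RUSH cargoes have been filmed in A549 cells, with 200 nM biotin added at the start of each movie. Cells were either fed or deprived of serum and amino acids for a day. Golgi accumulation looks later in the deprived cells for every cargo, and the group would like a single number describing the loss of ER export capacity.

All four cargoes start moving through the same biotin-dependent step. Write mean arrival time as release time r plus transport time e. If starvation multiplies these by x and y, the observed ratio is

Q = (xr + ye)/(r + e).

The group wants y, yet Q exceeds one whenever x does, even with y = 1. This holds for every hooked cargo, so agreement cannot establish an export defect.

To escape the shared x, add a mutant FKBP cargo disaggregated by 50 µM synthetic FKBP ligand in each condition's medium. Fit baseline-to-peak normalised Golgi intensity to 1 − exp(−kt). To remove r altogether, use endogenous SNAP-tagged ERGIC-53, taking initial intensity slopes of new peripheral puncta as an export proxy.

Report each assay's starved-to-fed ratio and confidence interval at 2 and 24 hours. General slowing requires all three to agree, and the added cargoes can recover while RUSH remains late. Whether release or sorting causes that split is unresolved. Since 200 nM is low, raising biotin until kinetics plateau is a reasonable, untested check.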